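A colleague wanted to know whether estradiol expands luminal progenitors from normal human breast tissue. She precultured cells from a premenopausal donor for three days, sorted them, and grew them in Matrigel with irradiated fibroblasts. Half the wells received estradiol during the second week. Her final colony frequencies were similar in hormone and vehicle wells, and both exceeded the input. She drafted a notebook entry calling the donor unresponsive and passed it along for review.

The conclusion is premature, because the vehicle cultures gained too. Irradiated fibroblasts enrich these progenitors on their own, and can shrink an approximate doubling by estradiol to a barely visible margin.

She should repeat the experiment with 50,000 progenitors per 96-well gel and no fibroblasts. Cells seeded this densely can hold their frequency for two weeks. Using phenol red-free materials, she should allow seven days with 100 µg/mL bovine pituitary extract, then withdraw it for seven days of vehicle, 10 nM estradiol, 500 nM fulvestrant, or both drugs. Feeders belong in the final colony assay. Colonies per epithelial cell plated should remain near input with vehicle, and fulvestrant should cancel any hormone gain.

Responsiveness needs its own test, using PGR, GREB1, H19 and ESR1 after 24 hours of estradiol and perhaps after seven days. Although PGR normally increases, flat PGR and TFF1 would not alone condemn this culture.

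Support for this design is modest and experience varies between labs. Parallel wells with the same epithelial number plus 200,000 feeders would show whether masking occurs in her hands.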